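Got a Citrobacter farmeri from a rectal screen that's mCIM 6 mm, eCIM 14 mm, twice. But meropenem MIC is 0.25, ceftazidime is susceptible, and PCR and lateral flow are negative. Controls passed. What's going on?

My best bet is a false positive mCIM from the test's heavy inoculum, with a misleading EDTA effect. The zones meet the definition of a metallo-β-lactamase (MBL), but an MBL should normally make ceftazidime resistant, and your meropenem MIC, PCR and lateral flow give it little support.

C. farmeri and its close relatives carry a chromosomal class A β-lactamase that largely spares ceftazidime. The mCIM uses hundreds of times the cell density of an MIC test, so even weak hydrolysis could plausibly empty the disk in four hours. EDTA plus meropenem may suppress the cells and so reduce the amount of enzyme, enlarging the zone without any MBL. At 14 mm, much of the drug was still lost, whereas an inhibited MBL usually gives a nearly full zone. That mechanism is an inference, but passing controls wouldn't exclude it.

The other possibilities are a minority carbapenemase producer carried over from the rectal screen or, less likely, a carbapenemase your panels miss. Producers of some IMP variants, such as IMP-27, can be ceftazidime susceptible, PCR negative and variably detected by lateral flow, so complete inhibitor tests or sequencing before dismissing the eCIM. I'd work in this order:

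- Restreak on nonselective and carbapenemase screening agar, confirm the identity of each colony type, and repeat the MIC, mCIM and eCIM from one purified culture. Plate the mCIM broth afterwards too, to reveal a mixture.
- Run an investigative mCIM with avibactam in the broth, alongside an uninoculated avibactam control and known serine and MBL controls. Comparing imipenem and imipenem-relebactam disks in the mCIM is an alternative. A restored zone points to a serine enzyme, since neither inhibitor blocks MBLs.
- Run a Carba NP or similar hydrolysis test on the purified culture. A negative supports a false positive, although it can miss weak OXA-48-like enzymes. A clear positive means you should pursue a carbapenemase.
- Test cefotaxime with and without clavulanate, plus aztreonam, ertapenem and temocillin. Clavulanate synergy with ceftazidime spared fits the class A enzyme, while high-level temocillin resistance suggests an OXA-48-like one.

If the pure culture stays positive, send it to your reference laboratory for sequencing, particularly as 0.25 mg/L is just above the EUCAST screening cutoff. Meanwhile, report it as mCIM/eCIM positive with carbapenemase and enzyme class unconfirmed, and ask infection control to maintain interim precautions.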